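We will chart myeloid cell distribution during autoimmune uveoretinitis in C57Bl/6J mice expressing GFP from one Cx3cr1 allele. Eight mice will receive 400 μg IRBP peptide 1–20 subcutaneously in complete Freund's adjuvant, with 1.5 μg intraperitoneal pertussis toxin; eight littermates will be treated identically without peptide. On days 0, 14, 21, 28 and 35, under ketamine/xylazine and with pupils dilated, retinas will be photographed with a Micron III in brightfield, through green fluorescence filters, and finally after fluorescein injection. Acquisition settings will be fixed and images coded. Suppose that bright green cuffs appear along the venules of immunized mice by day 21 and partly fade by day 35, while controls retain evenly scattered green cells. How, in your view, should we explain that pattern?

Let's start with what the camera sees, which is any green emission under blue excitation. Fluorescein leaking from inflamed venules would make convincing cuffs without any cells gathering there. But we take the GFP images before injecting it, and the previous dose was at least a week earlier. Fluorescein largely clears within a day or so, so carryover would require implausibly long retention.

Could inflamed tissue glow by itself? Infiltrates and damaged retina can autofluoresce, and white vascular sheathing can reflect a little light through imperfect filters. To explain bright cuffs, though, that background would have to rival GFP at settings that resolve individual labelled cells, which is unlikely. Without myeloid accumulation, we would expect scattered cells with at most a dull haze around the vessels.

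We should also ask whether the fading could be optical, since vitreous haze or lens clouding under anaesthesia can dim the image. That would blur vessels and dim the surrounding microglia too, which we can check in the same pictures and in brightfield. It would not selectively shrink the cuffs, and partial resolution by five weeks fits this model.

So we should read the pattern as Cx3cr1-expressing myeloid cells accumulating around inflamed venules by day 21, then partly dispersing or being cleared by day 35. Venules are where leukocytes leave the circulation, and the littermates show that adjuvant, pertussis toxin and repeated imaging do not produce cuffs without the peptide. The evenly scattered cells in controls are mainly resident microglia. The cuffs probably combine recruited monocytes and macrophages with redistributed resident cells, but GFP alone cannot give us their proportions or turn brightness into cell counts. Stained whole mounts would help with counting, and fate mapping would settle their origin.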